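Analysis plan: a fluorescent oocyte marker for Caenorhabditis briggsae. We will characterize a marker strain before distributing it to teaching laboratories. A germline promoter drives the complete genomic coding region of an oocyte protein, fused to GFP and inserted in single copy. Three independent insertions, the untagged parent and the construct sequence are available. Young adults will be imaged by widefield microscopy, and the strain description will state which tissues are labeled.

The coding region is genomic, so its native introns travel with it and may carry enhancers. In C. elegans, a single-copy germline-promoter transgene can also be expressed in the intestine, even when it encodes an oocyte protein. Intronic sites for intestinal GATA factors are a possible but untested cause. How often this happens is unknown, and it must be checked directly in our species. A description based on the promoter alone could omit a tissue.

1. We will list every native segment in the construct, treating none as inert.

2. We will scan both strands of the introns for sites of tissue-defining factors, especially GATA factors. Chance predicts about 2Lp matches, where L is total intron length and p is the per-position match probability given the base composition. Hits will only guide inspection.

3. Before imaging, we will record oocytes as the expected tissue, with the intestine and any others suggested by the scan as candidates.

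4. The decisive measurement will use whole animals, including an exposure long enough for dim tissues. Because gut granules autofluoresce, we will calculate excess signal as tagged intestinal intensity minus the mean in age-matched untagged animals imaged identically. We will regard the excess as probably real if it stands out from control variation, is specific to the GFP channel and recurs across insertions. No gut signal will be dismissed without this comparison.

5. If there is an excess, we will look for intestinal transgene RNA to distinguish local expression from imported protein. We will then compare mutated sites or synthetic introns at the same locus. Persistent signal will direct us to the promoter, untranslated regions and insertion site.

6. If an exclusive marker is needed, we will rebuild from cDNA with synthetic introns and repeat the imaging.

Any claim about the native gene's expression will require examining its endogenous product.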